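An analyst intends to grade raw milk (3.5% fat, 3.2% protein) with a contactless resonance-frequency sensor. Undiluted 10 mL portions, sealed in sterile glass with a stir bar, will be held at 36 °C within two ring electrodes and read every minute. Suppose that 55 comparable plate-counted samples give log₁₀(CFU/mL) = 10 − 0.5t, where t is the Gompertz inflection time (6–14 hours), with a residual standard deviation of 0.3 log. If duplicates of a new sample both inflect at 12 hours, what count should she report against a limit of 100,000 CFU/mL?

She should report an estimated 10,000 CFU/mL, which is below the limit.

The calibration gives log₁₀(CFU/mL) = 10 − 0.5 × 12 = 4.0, and 12 hours lies within the calibrated range. A rough 95% prediction interval is ±0.6 log, or about 2,500 to 40,000 CFU/mL. Agreement between duplicates does little to narrow this, because much of the scatter reflects differences between samples. The limit, at 5.0 log, is more than three residual standard deviations above the estimate and corresponds to an inflection at 10 hours.

Could fat globules or protein aggregates have produced the signal? They would have to generate a growth-shaped curve many hours into incubation. However, warming and fat melting finish early, stirring limits creaming, and late casein aggregation is mainly a result of bacterial acid production. The calibration also used comparable milk, and its inflection times tracked plate counts across four orders of magnitude, which a background particle effect would not do. The sample passes.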